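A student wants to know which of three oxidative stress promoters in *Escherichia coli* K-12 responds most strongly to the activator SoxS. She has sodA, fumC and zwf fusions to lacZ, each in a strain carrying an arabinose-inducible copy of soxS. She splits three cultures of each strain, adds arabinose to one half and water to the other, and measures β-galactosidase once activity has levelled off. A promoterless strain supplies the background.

These readings arise as each promoter drives production of LacZ, which cleaves a substrate to give a colour. When cells are induced with oxidants, the treatment can also damage that enzyme, understating induction by a different amount for each agent. Such comparisons call for mRNA measurements.

Here, however, the response is switched on with arabinose, a sugar that leaves the enzyme intact, so the usual calculation applies. Subtract background from each specific activity, divide induced by uninduced activity for each culture, and rank the promoters by mean fold induction, reporting the spread.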